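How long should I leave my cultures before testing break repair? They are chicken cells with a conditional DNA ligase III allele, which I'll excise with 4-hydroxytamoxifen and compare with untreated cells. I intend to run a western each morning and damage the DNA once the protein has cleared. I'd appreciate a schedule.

Time depletion by how well whole-cell extracts join linearized plasmid. In these cells, that activity collapses by days 2 to 3 while the band persists, and waiting for clearance takes you into apoptosis, which starts around day 4.

Results differ between labs, so blot and assay the same extracts on days 0, 2 and 3, including diluted day 0 extract and a purified ligase add-back. Expect joining to fall faster than the band and return with added ligase. On that result, measure repair on days 3 to 3.5.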